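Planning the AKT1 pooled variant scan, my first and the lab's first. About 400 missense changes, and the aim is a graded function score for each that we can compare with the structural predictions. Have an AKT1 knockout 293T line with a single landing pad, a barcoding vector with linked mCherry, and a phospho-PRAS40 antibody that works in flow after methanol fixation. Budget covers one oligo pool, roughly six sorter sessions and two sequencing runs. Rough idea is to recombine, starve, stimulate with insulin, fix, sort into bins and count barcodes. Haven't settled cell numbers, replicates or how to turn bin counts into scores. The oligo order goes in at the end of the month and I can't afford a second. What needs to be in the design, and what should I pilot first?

Pilot the phospho-PRAS40 window before ordering, because AKT2 and AKT3 remain in your cells and may hide AKT1's contribution. Recombine wild type, kinase-dead K179M, E17K and empty vector now. Starve for four hours or overnight, then try 0, 1, 10 and 100 nM insulin for 15 minutes. Choose a subsaturating dose that clearly separates wild type from dead. If they overlap heavily, knock down or knock out AKT2 and AKT3, and hold the order until that works.

Next, take a wild-type and dead mixture through fixation, sorting and barcode PCR. Methanol can destroy mCherry fluorescence, so try 2% formaldehyde for 10 minutes first, or stain for mCherry. Reverse the crosslinks and measure DNA recovery, which may limit your coverage.

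Order explicitly programmed variants, adding about 30 synonymous controls, 20 stops away from the C terminus, K179M with extra barcodes, and known activating and partial variants. Include predicted tolerated changes as well as damaging ones, so the structural comparison is fair. Use tiles with their own amplification handles, and check for internal cloning sites. Aim for 20 barcodes per variant and map them with long reads across the whole coding sequence. That may consume one sequencing run, leaving the other for all the indexed bins.

Do three independent recombinations, each yielding at least 200,000 recombinants, scaling up from your pilot efficiency. Enrich by drug selection if your pad allows it. Fix about 10 million enriched cells per replicate, gate on a narrow mCherry band and sort four equal bins of at least 250,000 cells. Amplify all the recovered DNA and allow 2 million reads per bin. Budget two sorter sessions for pilots, three for replicates and one spare.

For scoring, multiply each barcode's read frequency in a bin by that bin's share of cells, then calculate its weighted mean log fluorescence. Take the median across barcodes and scale each replicate so K179M is zero and synonymous controls are one. AKT2 and AKT3 might contribute more when AKT1 protein is absent, so using stops as zero could understate weak variants. That is uncertain for AKT, so report stops separately. If they match K179M, either serves as zero. If they sit higher, unstable variants may mimic partial activity and should be compared with stops. Retest about ten variants individually with an AKT1 blot, since mCherry won't distinguish unstable protein from inactive protein.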